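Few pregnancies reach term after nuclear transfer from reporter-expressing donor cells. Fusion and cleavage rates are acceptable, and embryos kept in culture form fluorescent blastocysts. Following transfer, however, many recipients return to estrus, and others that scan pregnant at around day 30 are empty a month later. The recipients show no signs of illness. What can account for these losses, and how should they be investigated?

The likeliest cause is incomplete reprogramming of the donor nucleus, leading to placental failure. This is the classic pattern in cloning, where often only 1 to 10% of transferred livestock embryos reach term. A fluorescent blastocyst shows that the reporter works, but says little about developmental potential.

Next comes the donor line, since prolonged culture and selection can introduce chromosomal and imprinting defects. Oocyte quality, activation and culture conditions, particularly serum exposure, can add to the losses. Poor recipient synchrony would mainly explain the early returns. Reporter toxicity or a damaging insertion is less likely, but matters if you used one very bright clone.

Start by splitting your records by donor clone, passage and recipient batch. Karyotype the donors, and check blastocyst cell numbers and ploidy. The most informative experiment is then to transfer embryos from two or three independent reporter clones, embryos from early-passage parental cells, and fertilized controls. If fertilized embryos also fail, examine recipients, culture and transfer technique, and screen for silent reproductive infections. If all cloned groups fail, suspect reprogramming or the parental line. Failure of one clone suggests its own defect, while failure of only the reporter clones implicates the construct or selection process.

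Scan weekly from about day 25, recording heartbeats, because fluid alone can overstate pregnancy. Measure progesterone and, in ruminants, pregnancy-associated glycoproteins. Death before progesterone falls points to the conceptus, whereas the reverse suggests luteal failure. Recover failing pregnancies promptly for histology and genotyping, looking for poor allantoic vascularization and, in ruminants, few placentomes.

For the next round, use low-passage, karyotypically normal, moderately expressing donors, serum-free embryo culture, and recipients synchronized to within a day. Consider a histone deacetylase inhibitor after activation, such as 500 nM Scriptaid for 14 to 16 hours in pigs, though benefits in ruminants are less consistent. If losses persist, change the parental line, as lines differ greatly in clonability, or introduce the reporter directly into zygotes.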